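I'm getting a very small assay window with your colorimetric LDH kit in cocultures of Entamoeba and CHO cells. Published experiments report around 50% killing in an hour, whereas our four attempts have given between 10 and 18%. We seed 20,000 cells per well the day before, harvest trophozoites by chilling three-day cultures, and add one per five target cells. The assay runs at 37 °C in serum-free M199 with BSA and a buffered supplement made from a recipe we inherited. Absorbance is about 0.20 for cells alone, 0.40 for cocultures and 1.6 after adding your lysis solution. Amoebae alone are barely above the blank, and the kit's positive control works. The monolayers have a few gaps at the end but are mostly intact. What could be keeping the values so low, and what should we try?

The kit appears to be reporting low killing correctly. Your readings give (0.40 minus 0.20)/(1.6 minus 0.20), or 14%, which fits a mostly intact monolayer, and the eightfold range up to full lysis is healthy. Most likely you have too few active amoebae.

I would look first at culture age and dose. Three-day cultures are often near stationary phase, and your 4,000 amoebae face CHO cells that may have doubled overnight, making the true ratio nearer 1:10. Use log-phase cultures 24 to 48 hours after passage, pour off unattached cells, and chill for only 5 to 10 minutes. Spin at about 200 × g for five minutes and use immediately, aiming for over 90% viability. Count a spare CHO well to set the ratio.

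Next, check the inherited supplement. A commonly used formulation is M199 with 5.7 mM cysteine, 25 mM HEPES and 0.5% BSA at pH 6.8. Missing or oxidized cysteine leaves amoebae stressed by oxygen, so add it fresh and adjust the pH afterward. Make sure the recipe contains no galactose or lactose, which block adherence, and rinse residual serum off the monolayers. If it adds extra salt, try leaving that out, since roughly 10 mM extra KCl or a few tens of millimolar extra NaCl may suppress amoebic killing, depending on the target cell.

One plate should separate these causes. Compare young and three-day cultures in old and fresh medium at 1:5, 1:2 and 1:1 amoebae per target, with separate wells for one and two hours. Prewarm everything and spin the plate briefly to synchronize contact. Include blanks, spontaneous release and maximum release for each medium, plus amoebae alone at each dose. Look at 15 minutes, when healthy trophozoites should be attached and crawling.

If motile amoebae still kill poorly at 1:1, obtain a fresh, known virulent HM-1:IMSS stock, since virulence can decline in prolonged culture. Also check what the published experiments measured, because monolayer destruction assays count detached living cells and can read well above LDH release.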